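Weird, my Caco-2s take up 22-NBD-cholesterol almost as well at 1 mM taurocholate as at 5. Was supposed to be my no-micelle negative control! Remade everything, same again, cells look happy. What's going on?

Your cells and solutions are probably fine. 22-NBD-cholesterol is much more water-soluble than cholesterol and can enter cells without micelles, probably passively, so 1 mM taurocholate isn't a true negative. This can also hide SR-BI's contribution to uptake. Micelles also hold on to the probe, which can offset the extra delivery at 5 mM.

Two other things could contribute:

- Your conditions may differ less than intended. Taurocholate alone forms micelles gradually over roughly 3 to 10 mM, so 5 mM is borderline, and any phospholipid or oleate can form carrier particles at 1 mM.
- Probe may be sticking to cells or plastic. Include cell-free wells and wash two or three times with cold buffer containing 5 mM taurocholate or 0.5% BSA.

I'd run one plate at 0, 1, 5 and 10 mM taurocholate, with matched solvent and no other lipids, reading at 15 and 60 minutes. Check viability at 10 mM, and image a few wells. Bright droplets without taurocholate confirm micelle-independent entry, while surface specks suggest precipitate.

A 4 °C incubation gives you a rough binding background, though it slows passive entry too. If you need micelle-dependent, transporter-mediated absorption, switch to 21-methylpyrenyl-cholesterol, tritiated cholesterol, or deuterated cholesterol with mass spectrometry, in mixed micelles. Check that uptake rises steeply from 2 to 5 mM taurocholate. Use ezetimibe or NPC1L1 knockdown as the specificity control, or BLT-1 for SR-BI, and expect only partial inhibition in Caco-2. The NBD probe's behaviour varies between labs, and high-dose ezetimibe can lower its uptake, so run these controls on it too before calling it passive.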